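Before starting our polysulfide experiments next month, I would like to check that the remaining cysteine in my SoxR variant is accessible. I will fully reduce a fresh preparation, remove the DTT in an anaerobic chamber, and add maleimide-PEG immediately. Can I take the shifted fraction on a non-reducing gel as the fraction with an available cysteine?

Yes. The difficulty with these shifts comes after polysulfide treatment, when a single-cysteine variant can show a dimer without label but only PEGylated monomer with it. Your protein goes straight from full reduction to labeling without meeting a sulfur donor or oxidant, so it has neither a bridge to lose nor a persulfide to crosslink.

Run the gel as planned and divide the shifted signal by the sum of shifted and unshifted signals. Use that ratio as your estimate of the fraction with an accessible cysteine.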